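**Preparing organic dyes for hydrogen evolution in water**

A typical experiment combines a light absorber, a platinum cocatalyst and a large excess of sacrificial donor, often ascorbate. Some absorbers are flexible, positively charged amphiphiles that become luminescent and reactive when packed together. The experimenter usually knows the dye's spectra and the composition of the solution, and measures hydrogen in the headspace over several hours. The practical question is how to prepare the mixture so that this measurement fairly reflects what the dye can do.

Charge screening suggests that any concentrated electrolyte should assemble the dye, but specific ion pairing can dominate. Charge-diffuse anions, such as iodide and hexafluorophosphate, become part of the aggregate. Chloride, bromide and nitrate are far weaker promoters, while abundant ascorbate can dissolve even an iodide salt and extinguish its catalysis.

Assembly must therefore be induced in the donor solution itself. Add sodium iodide in increments, follow the fluorescence quantum yield to its plateau, and verify particles by microscopy. Molar ascorbate may call for about 25 mM iodide, whereas dilute acetate may need less than 1 mM. Despite its reputation as a platinum poison, iodide at these levels can permit hydrogen evolution.

Use the particles as they first form. Heating and slow cooling produce larger crystals that may remain fairly bright yet be around ten times less active. These figures derive from a single dye family, so compare both preparations for a new compound.

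Two controls complete the experiment. A mixture without added salt should be largely inactive, and filtration should leave the activity with the solid.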